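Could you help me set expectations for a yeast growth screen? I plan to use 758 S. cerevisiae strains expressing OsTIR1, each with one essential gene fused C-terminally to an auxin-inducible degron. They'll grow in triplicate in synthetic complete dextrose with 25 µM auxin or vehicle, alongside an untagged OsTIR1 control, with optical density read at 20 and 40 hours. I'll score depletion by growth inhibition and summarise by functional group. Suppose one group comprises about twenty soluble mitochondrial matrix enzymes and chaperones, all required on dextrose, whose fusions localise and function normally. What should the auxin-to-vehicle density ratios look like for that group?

I first need to ask where the degron meets OsTIR1. The SCF ligase and proteasome work in the cytosol and nucleus, whereas these mature proteins sit behind two mitochondrial membranes. Auxin may reach the matrix, but the degradation machinery cannot. Since the fusions localise normally, nearly all of each protein should be protected.

Could the precursors be caught on the way in? The C-terminal degron is made last, by which time the N-terminal presequence may already have engaged the import machinery. I would roughly estimate its cytosolic exposure at seconds to a minute or two, against typical auxin-induced half-lives of about 10 to 30 minutes. Those rates imply losing a few percent to perhaps 15% of new molecules, and 25 µM auxin is a modest dose that may not achieve maximal degradation. Many essential enzymes tolerate losing half or more of their supply. Even though growth dilutes the original matrix pool every 90 to 120 minutes, continued import should replenish it. An unusually slowly imported precursor, or a protein with an essential cytosolic or nuclear pool, could be an exception.

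Then there is the timing. From an OD of roughly 0.01, cultures need only eight or nine doublings to saturate, or about 13 to 18 hours plus lag. Mildly slowed strains could therefore be catching up at 20 hours and indistinguishable at 40, pushing ratios still closer to one.

I expect most of this group to give auxin-to-vehicle ratios of roughly 0.9 to 1.0 at both times, resembling the untagged control, with perhaps a few responders. These would be false negatives from failed depletion, and would say nothing against the proteins' essentiality. I would annotate the screen by degron accessibility before summarising by function, blot a few matrix fusions alongside a responsive cytosolic one, and use promoter shutoff or temperature-sensitive alleles for this group.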